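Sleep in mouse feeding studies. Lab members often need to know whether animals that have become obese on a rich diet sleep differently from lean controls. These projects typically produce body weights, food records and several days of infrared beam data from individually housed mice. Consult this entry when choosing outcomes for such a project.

The customary rule treats 40 seconds without a beam break as sleep, but it can conceal obese mice's additional sleep entirely.

1. Use EEG/EMG for sleep comparisons, because diet can affect sleep and movement differently.
2. Present beam counts as locomotor activity, by phase and two-hour block, because they cannot settle whether sleep differs.
3. Do not substitute 20, 30 or 50 seconds, because those thresholds also disagree with EEG.
4. Check any proxy against concurrent EEG in each group and phase, because the evidence covers only beams and male C57BL/6J mice.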